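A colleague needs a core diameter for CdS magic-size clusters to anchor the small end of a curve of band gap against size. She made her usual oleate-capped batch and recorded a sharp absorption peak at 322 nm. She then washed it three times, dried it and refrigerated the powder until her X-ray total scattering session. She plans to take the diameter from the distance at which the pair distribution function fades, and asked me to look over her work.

A pair distribution function comes from everything in the finished powder. Washing can turn some oleate-capped clusters into ordinary quantum dots, inflating the diameter. She should remake the batch, preparing the cadmium precursor with phenylacetic acid instead of oleic acid. She should also control temperature through drying, storage and measurement, since even powder can switch to the 311 nm isomer at 15 °C and back at 50 °C. Results vary between laboratories, so she should compare absorption before washing, after drying and after scattering, looking for peak shifts or new absorption at longer wavelengths.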